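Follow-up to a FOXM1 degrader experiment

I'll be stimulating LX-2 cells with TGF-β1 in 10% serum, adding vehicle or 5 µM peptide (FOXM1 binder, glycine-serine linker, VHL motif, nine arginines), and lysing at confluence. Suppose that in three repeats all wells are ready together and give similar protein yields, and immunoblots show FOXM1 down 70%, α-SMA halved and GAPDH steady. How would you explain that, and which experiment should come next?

The arginines carry the peptide into cells, where it should bridge FOXM1 to VHL for ubiquitination and proteasomal destruction. Arginine-rich peptides can be toxic, but killing enough cells to explain these changes would delay confluence and reduce protein yield. Neither happened, and α-SMA fell against steady GAPDH.

The best explanation is that the peptide depletes FOXM1 and thereby blunts TGF-β1-driven stellate cell activation. Next, test that mechanism by comparing vehicle, your peptide and a matched peptide with an inactive VHL motif, blotting for FOXM1, α-SMA and collagen I. If VHL-mediated degradation drives the effect, the inactive version should leave all three near vehicle levels.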